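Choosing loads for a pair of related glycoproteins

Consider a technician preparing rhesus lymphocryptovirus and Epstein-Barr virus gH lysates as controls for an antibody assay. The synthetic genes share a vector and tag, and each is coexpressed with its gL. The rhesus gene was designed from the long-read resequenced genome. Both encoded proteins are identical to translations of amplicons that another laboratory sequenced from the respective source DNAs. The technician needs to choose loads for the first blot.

Related proteins in matched constructs can express very differently when one was copied from a faulty record. In the original RefSeq rhesus gH, a probable assembly error near residue 614 leaves the reading frame intact, removes a cysteine and greatly weakens expression. Neither high identity nor insert verification excludes such a fault. That takes a comparison of every residue with an independent sequence.

In this example, the rhesus design comes from the resequenced genome, and separate reads confirm both proteins. The technician can therefore proceed with an ordinary blot, without further sequencing or rebuilding.

Measure the protein concentration of each lysate and load the same series for both, such as 20, 10, 5 and 2.5 micrograms. Stain the membrane for total protein, probe the shared tag and subtract background. Divide each unsaturated band signal by its lane's total protein signal, and choose working loads within the linear range.

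Correct sequences do not guarantee equal bands. A reproducible difference should be investigated through transfection efficiency, gL expression, solubility and the biology of the two proteins.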